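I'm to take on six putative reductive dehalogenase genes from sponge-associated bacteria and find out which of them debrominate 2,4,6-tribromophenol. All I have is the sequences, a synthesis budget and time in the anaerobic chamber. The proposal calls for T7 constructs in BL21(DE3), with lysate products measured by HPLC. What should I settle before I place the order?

The host comes first, since a blank BL21(DE3) lysate could make me discard a good gene. The chloroform dehalogenase TmrA gives about five times more product in DH5α from identical trc plasmids. That advantage is only established for TmrA, so my genes need their own comparison.

I'll order them codon-optimized and His-tagged in pTrcHisA. I also want the B12 uptake plasmid pRSFDuet-BtuCEDFB. It looks useless in a strain without T7 polymerase, yet it can roughly double cobalt loading there.

Each gene goes into both hosts, with and without that helper. I'll grow them with 1 µM hydroxocobalamin, purge with nitrogen, add cysteine and ammonium ferric citrate, and induce with 1 mM IPTG for 12 hours at 15 °C. Then I'll assay anoxic lysates from equal cell masses with titanium(III) citrate and methyl viologen, 2 mM each, early and overnight.

TmrA on chloroform will be my control. If it fails too, I'll troubleshoot oxygen and reductant. If it alone works, I'll examine solubility, cobalt and other substrates. Each active gene goes forward in its best combination.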